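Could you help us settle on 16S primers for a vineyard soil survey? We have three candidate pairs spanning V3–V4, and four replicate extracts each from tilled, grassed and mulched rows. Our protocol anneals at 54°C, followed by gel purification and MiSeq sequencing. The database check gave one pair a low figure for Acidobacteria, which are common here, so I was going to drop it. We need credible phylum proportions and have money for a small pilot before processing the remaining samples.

Keep all three for the pilot. That low figure cannot tell you whether Acidobacteria will be too scarce or too plentiful in your reads. A taxon's read share is pᵢaᵢ / Σ(pⱼaⱼ), where p is its initial share of gene copies and a is its fold amplification. Gentle annealing, poorly matched competitors or unusual local lineages could put your Acidobacteria above the average.

1. Rescore each pair against a current database, recording both total mismatches and PrimerProspector's weighted scores. The totals may predict your reads better, but that rests on little evidence, so compare both with the pilot.

2. Sequence all twelve extracts with every pair, exactly as you would in the survey. Primer effects can exceed differences between soils.

3. Spend most of your effort on qPCR of those same extracts. Measure Acidobacteria, other dominant or flagged groups, and total bacteria, ideally with two total assays. Use plasmid standards, and inspect efficiencies and melting curves. Divide group copies by total copies.

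4. Divide each read share by its qPCR share. Flag ratios that lie above or below one by more than replicate variation. An apparent shortage may just reflect another group's inflation. Also calculate each pair's rank correlation with qPCR across groups.

5. Classify the reads from every length peak before narrowing your gel cut. Many Alphaproteobacteria yield shorter V3 products, which a tight cut could discard.

6. Choose on qPCR agreement, richness at equal depth, reproducibility and low chloroplast and mitochondrial counts. Since qPCR also depends on primers, resolve consequential disagreements with shotgun data or a mock community.

The pair with the broadest predicted coverage may still win. Mismatches near the 3′ end can cause real losses, and hotter annealing may worsen them, so recheck if you change the temperature. Reversals of predicted bias are not well studied, and there is no established mechanism or correction factor to apply.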